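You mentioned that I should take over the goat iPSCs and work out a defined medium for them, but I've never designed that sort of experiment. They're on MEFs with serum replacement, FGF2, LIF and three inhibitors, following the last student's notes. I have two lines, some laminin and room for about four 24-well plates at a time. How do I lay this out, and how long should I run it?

I'd remove the feeders first, replace the serum replacement second, and only then drop factors, so that each failure has one explanation. Allow three to four months. Before starting, freeze at least six vials per line and look up what each inhibitor targets.

- Spend three passages comparing MEFs with laminin in the current medium. For laminin-521, start at 0.5 to 1 µg/cm². If attachment is poor, try more laminin or vitronectin. If cells attach but differentiate, try 20 ng/mL Activin A to replace feeder support, with and without 2.5 µM IWR-1 unless it's already included.
- Over another three passages, compare serum replacement with N2B27, keeping all the factors. If the switch is too harsh, wean over a week.
- Then test eight conditions for four or five passages: complete medium, five single dropouts, no factors and the original MEF culture. Triplicates fill one plate per line, leaving two plates for staining or passaging. Keep any newly added factors in the complete medium, and give each its own dropout in spare wells.

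A Wnt inhibitor such as IWR-1 may become unnecessary on laminin, since in bovine ESCs it seems mainly to counter feeder Wnt. That varies between labs and may not apply to goat iPSCs, so let your dropout decide. If the cells hold without it, try 3 µM CHIR99021 with and without the inhibitor to see whether they still need protection when Wnt is activated.

Start near 20,000 cells per well in 0.5 mL, feed daily, and give every condition 10 µM Y-27632 for 24 hours after splitting. Scatter replicates across the plate and keep the water pan full, because edge wells evaporate faster.

At each split, photograph, count and reseed equal numbers so you can plot cumulative doublings. Stain for OCT4, SOX2 and NANOG every second passage. Set your pass mark beforehand, such as 85% positive with growth close to the control in both lines. Repeat promising conditions from a fresh thaw, since replicate wells aren't independent experiments, and test omissions together because factors can cover for each other.

Carry the best one or two recipes for at least ten passages, then check karyotype and differentiation into all three germ layers.

Find out early whether the reprogramming transgenes are still active. They can make a poor medium look good, so use qPCR that distinguishes them from the endogenous goat genes.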